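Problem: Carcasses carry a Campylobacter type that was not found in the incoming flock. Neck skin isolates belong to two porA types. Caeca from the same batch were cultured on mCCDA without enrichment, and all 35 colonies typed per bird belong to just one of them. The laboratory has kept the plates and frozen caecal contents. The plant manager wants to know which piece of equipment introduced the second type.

**Possible cause:** The birds may have brought both. Colony picks often overlook a co-dominant type despite its growth on the agar. Dozens can match even when their type accounts for only around 20% of direct reads. They therefore set no ceiling on other types in either gut or culture, however many you add.

**Check before blaming equipment:** Scrape each whole plate, taking spreading and confluent areas too. Prepare DNA from that harvest and from bead-beaten caecal contents, starting with a tenfold dilution for PCR. Deeply sequence triplicate, high-fidelity amplifications of the porA short variable region, with blanks. Resolve exact variants and remove chimeras, those with stop codons and those with at most ten reads overall. Confirm that rarefaction levels off, then compare at equal depth.

**Interpretation:** If the second type is plentiful in direct reads, the flock is a plausible source, though matching alleles need not mean identical strains. Finding it in the sweep shows that it grew. Trace reads may be barcode cross-talk. Absence from both, across enough birds, strengthens the case for investigating the line.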